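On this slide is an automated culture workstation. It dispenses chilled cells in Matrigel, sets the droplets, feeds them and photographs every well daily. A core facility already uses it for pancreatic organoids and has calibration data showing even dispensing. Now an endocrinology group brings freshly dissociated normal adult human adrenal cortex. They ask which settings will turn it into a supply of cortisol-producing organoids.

Switch off the gel step. However precisely a robot embeds these cells, expect adherent growth and heavy losses at passaging. Their organoids arise through self-assembly, which a matrix probably restricts. Load low-adhesion 24-well plates and dispense about 30,000 cells per well in liquid medium. Program gentle exchanges every three days, letting aggregates settle before aspirating from above, and schedule collection by passage three, when useful expansion ends. Support for suspension is still modest, so verify recovery on your instrument by counting after a split, alongside a spare embedded sample.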